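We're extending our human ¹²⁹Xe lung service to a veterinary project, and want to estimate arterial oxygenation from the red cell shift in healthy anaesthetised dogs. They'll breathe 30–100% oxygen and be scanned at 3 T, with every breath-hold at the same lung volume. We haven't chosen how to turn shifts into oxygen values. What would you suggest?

Most people would worry first about inflation moving the peaks, but your fixed volume covers that. I'd focus on the change of species, because experience with one animal builds its traits into your expectations of the next. Pharmacologists who skip collecting breath because rats exhale little of a tracer can underestimate absorption in mice, which sometimes exhale far more, for reasons unknown.

Your equivalent would be the human saturation curve. In pigs it points the wrong way: their red cell shift drops as oxygenation climbs, apparently by about 2 ppm from 40% to 100% oxygen, beyond arterial saturation and with the membrane peak unmoved. If dogs are similar, which needs checking, you'd rank your best oxygenated animals worst.

Build a canine calibration, borrowing neither curve. Use, say, 30%, 40%, 70% and 100% oxygen in random order, for about 20 minutes each, and measure arterial oxygen pressure just before scanning. Start fits from your averaged dog spectrum, and verify that any movement changes the red cell–membrane separation. Regress shift on pressure without imposing a direction or plateau, then test predictions in dogs left out of the fit.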